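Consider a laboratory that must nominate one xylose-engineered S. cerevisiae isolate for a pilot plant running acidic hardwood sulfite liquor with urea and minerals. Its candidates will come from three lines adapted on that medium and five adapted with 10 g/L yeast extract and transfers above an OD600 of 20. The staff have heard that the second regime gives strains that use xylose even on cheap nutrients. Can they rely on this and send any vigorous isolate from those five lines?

Most people would first pick the isolate that starts fastest in the medium it evolved in. Among lines raised on urea and minerals, that can deliver a tolerant strain that consumes hexoses and acetate but almost no xylose, a defect that later addition of yeast extract does not remove.

Dense passaging with extract does produce xylose consumers, but only in some lines. Others flourish with extract and grow poorly once it is withdrawn. Whether the benefit owes more to the nutrients or to the dense transfers is open to question, so the two should be kept together. The regime supplies promising candidates, each of which must still be tested.

Grow isolates from all eight lines in 80% liquor with urea and minerals, recording final density and lag. Retain slow starters that finish dense, because useful extract-evolved isolates lag longer on cheap nutrients. Then measure the finalists' residual xylose in the pilot plant's liquor, with its supplement and at its pH. Clean xylose medium cannot substitute, as unsuitable isolates grow there too. Nominate the isolate that consumes the most xylose under pilot conditions.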